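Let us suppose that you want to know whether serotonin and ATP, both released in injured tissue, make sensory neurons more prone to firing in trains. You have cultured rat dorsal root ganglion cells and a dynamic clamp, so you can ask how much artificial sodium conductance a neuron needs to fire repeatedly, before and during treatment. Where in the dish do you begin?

Most of you would head for the small cells, because so many are nociceptors. Yet with histamine, bradykinin and prostaglandin E2, in adult male rat neurons, those give the weaker signal. Their threshold comes down by a third or less, while above 30 µm it comes down by half to two-thirds.

Will serotonin and ATP behave that way? We can't assume so. Raised potassium, for instance, lowers the threshold with no clear size difference.

So begin with about eight transiently spiking cells of each size, plus solvent controls on the same schedule. From −65 mV, find rheobase, then add conductance until a two-second step at that current gives more than three spikes. Divide by capacitance. During treatment, reset the voltage, find rheobase anew and repeat. Subtract the two values, keeping cells that drop to zero.

This tells you where the signal is better, without telling you why. If nothing exceeds drift, check your agents and recording conditions. If both classes respond alike, use either. Otherwise, unless you need C-fibre nociceptors specifically, commit to the clear winner.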